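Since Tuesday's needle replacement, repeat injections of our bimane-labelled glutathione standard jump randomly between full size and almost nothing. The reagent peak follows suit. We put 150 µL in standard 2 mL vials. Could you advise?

The new needle is most likely sitting slightly higher than the old one and sometimes drawing air. In a standard 2 mL vial, 150 µL is only about 2 mm deep, so there is almost no margin. Because the reagent peak disappears too, the problem is sample delivery rather than your labelling.

To check, make six injections from a vial holding 1 mL of the standard, diluted if necessary. If the areas agree within about 1 to 2%, you have your answer. Put your 150 µL samples in 250 or 300 µL conical inserts, and flick them to clear any bubble from the tip. Have the needle position recalibrated too, and set it about 2 mm above the insert floor. Inserts sit higher than the vial bottom, so check the clearance before running.

If the fuller vial is also erratic, the next suspect is air in the syringe or metering device, or a fitting that was not fully seated on Tuesday. Prime the wash lines and purge the injector several times with degassed solvent. Then check the needle, loop connection and seat for droplets or salt crust with the pump running. Bubbles that return after purging suggest a leak, so remake the connection, check the needle alignment and replace the seat if it is scored.

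Less likely, the needle is partly blocked by a piece of septum. Try an uncapped vial at half the draw speed. If only the slower draw helps, flush or replace the needle. If removing the cap is enough, switch to pre-slit septa.

Should it persist, weigh a capped vial of water before and after ten 10 µL injections, which should remove about 100 mg. A shortfall confirms poor pickup, while the full loss points to a leak at the seat or valve. Give that result to the service engineer, and rerun any samples measured since Tuesday, including those that looked plausible.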